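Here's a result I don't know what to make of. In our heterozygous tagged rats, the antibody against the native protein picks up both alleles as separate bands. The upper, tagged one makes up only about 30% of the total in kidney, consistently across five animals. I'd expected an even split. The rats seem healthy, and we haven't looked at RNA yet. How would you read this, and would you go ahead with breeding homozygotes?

My best bet is that the tagged allele is mildly underexpressed, and I would go ahead with a small homozygous cohort. If both forms are detected equally, a 30:70 split means it yields about 43% as much protein as the normal allele, so without compensation, homozygotes would have a little under half the normal amount. Healthy heterozygotes can't tell you whether that is enough, or whether the tagged protein works.

I would consider these causes, in this order:

1. There is less tagged RNA. Insertions can disturb splicing or transcript stability, especially if a selection cassette remains. Compare alleles in kidney cDNA by digital PCR, using heterozygous genomic DNA as the 50:50 control, and sequence RT-PCR products across the insertion. Remove any cassette that is still there.

2. The tagged protein is less stable or less efficiently translated. Equal RNA with a confirmed protein deficit points here. If it matters for your experiments, the fix is a different linker, a smaller tag or the other terminus.

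3. The blot undercounts it. The tag may hinder antibody binding or smear the band, or the larger form may transfer less well. Run a dilution series and try an antibody against a distant epitope, though neither proves equal detection. If the tag is cleavable, blot SDS-free heterozygous and wild-type lysates with and without protease. Complete cleavage merges the bands, and a total that rises to the wild-type level means the deficit was an artifact. Otherwise, compare genotypes by immunostaining for the native protein.

4. The tag is being clipped off, adding to the lower band. Look for free tag if it is large enough to see, and compare with tissue lysed rapidly in hot SDS.

Start with the RNA and a blot of heterozygotes beside wild-type littermates, normalized to total protein. Without compensation, either a real deficit or undercounting should leave heterozygotes at about 70% of the wild-type total, whereas clipping alone should preserve it.

Meanwhile, set up heterozygous crosses and check for the expected quarter of homozygotes across several litters. Follow their growth, urinary albumin, blood creatinine and any known knockout phenotype. If halving this protein is known to cause harm, finish the checks before breeding. Should homozygotes prove abnormal, heterozygotes may still serve for localization and pulldowns.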